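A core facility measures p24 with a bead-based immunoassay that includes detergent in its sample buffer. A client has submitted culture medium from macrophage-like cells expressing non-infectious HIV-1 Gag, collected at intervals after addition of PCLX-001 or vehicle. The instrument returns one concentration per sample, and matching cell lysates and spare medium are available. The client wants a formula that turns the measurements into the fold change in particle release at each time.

Begin with what reaches the beads. Medium contains particle-associated Gag, P, and soluble Gag, S. The antibodies detect both, so the instrument reports T = P + S.

Let f be the fraction of vehicle antigen in particles, and let R denote treated divided by matched vehicle. Then:

R(T) = f × R(P) + (1 − f) × R(S).

The client wants R(P). The measured R(T) stands in for it only if soluble Gag is negligible in both arms or changes in proportion to particles. Blocking myristoylation can break both conditions, because Gag that cannot assemble apparently still leaves cells. If R(P) is zero and treated soluble Gag is three times the vehicle total, R(T) is three. The reading has tripled with no particles present. Dividing by cellular Gag does not separate P from S, so P needs its own measurement.

1. Exclude cell death as a source of S by choosing a dose that reduces clickable myristate analog incorporation without lowering viability.
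2. Clear each sample at 3,000 g for 10 minutes. Measure an aliquot and call it "total supernatant p24".
3. Pellet the detergent-free remainder through 20% sucrose at roughly 120,000 g for one hour at 4°C. Blot equal proportions of the pellets for Gag.
4. At each time, calculate R(P) as treated pellet signal divided by vehicle pellet signal. Calculate total and cellular ratios likewise. Rising total, falling pelleted and steady cellular Gag indicate blocked assembly with soluble release.
5. Validate an empty pellet by spiking in vehicle supernatant, which should restore the band. Test membrane dependence with 1% NP-40 before spinning, and degradation with proteasome inhibition. Imaging should show loss of Gag clusters colocalizing with CD81.

A roughly threefold rise is plausible after three days, but that estimate rests on one engineered line, with S inferred. Assaying the layer above the cushion measures S directly.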